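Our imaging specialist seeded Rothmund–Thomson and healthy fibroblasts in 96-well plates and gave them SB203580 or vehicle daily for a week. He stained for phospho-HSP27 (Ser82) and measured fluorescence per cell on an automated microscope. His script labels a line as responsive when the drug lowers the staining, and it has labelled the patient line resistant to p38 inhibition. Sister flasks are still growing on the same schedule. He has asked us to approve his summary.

The resistant label rests entirely on HSP27 Ser82 in Rothmund–Thomson cells, where that site can stay phosphorylated despite p38 blockade. A microscope inherits this problem just as a blot does, and responsive healthy wells cannot rule it out. Before approval, he should lyse the sister flasks while they are young and cycling, then immunoblot for total MK2, which p38 acts on directly. Vehicle should give a pair of bands near 45–50 kDa. If the slower, activated one vanishes with drug while the faster one stays, p38 was inhibited and the label must go.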